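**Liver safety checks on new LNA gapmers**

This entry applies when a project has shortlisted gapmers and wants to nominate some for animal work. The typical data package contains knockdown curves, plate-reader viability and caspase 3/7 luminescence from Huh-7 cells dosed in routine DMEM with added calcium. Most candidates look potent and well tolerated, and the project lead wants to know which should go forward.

Such readings come from cells that make much of their ATP from glucose by glycolysis. They can withstand mitochondrial injury, which appears to contribute to gapmer hepatotoxicity, so a harmful oligo may respond weakly despite good knockdown. Replacing glucose with galactose enforces oxidative phosphorylation and can reveal much stronger death and caspase signals.

1. **Replace the glucose.** Mix 43.55 mL glucose-free DMEM with 5 mL FBS (10%), 0.5 mL of 1 M galactose (10 mM) and 0.45 mL of 1 M CaCl₂ (9 mM added, for uptake). Oligo brings this to 50 mL. Never substitute low-glucose DMEM, because its roughly 5.5 mM glucose still feeds glycolysis.
2. **Prepare matching glucose medium.** Greater toxicity in galactose points to direct or indirect mitochondrial involvement.
3. **Dose a series up to 2–3 µM.** Include known hepatotoxic and tolerated oligos, because knockdown cannot show that the cells are able to report harm.
4. **Pilot two to five days of exposure.** Toxicity tends to emerge near 48 hours and cell loss by 72, so earlier negatives are unreliable. Adopt the times giving the best control separation.
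5. **Normalize within each medium.** Divide background-subtracted signals by those of oligo-free cells with the same sugar and calcium. Otherwise, altered growth could pass for toxicity.
6. **Validate, then score.** Require healthy untreated galactose cultures and distinct controls, which set your thresholds. Flag concentration-dependent viability loss or caspase activation in galactose even if glucose wells appear normal.
7. **Confirm flagged oligos.** Propidium iodide checks for death, and JC-1 checks for depolarization.
8. **Report the limits.** Evidence for gapmers is sparse, so benchmark against our compounds with animal data. Huh-7 cells can miss immune-mediated toxicity and mouse-specific RNA off-targets, and caspase activation here does not establish apoptosis in the liver.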